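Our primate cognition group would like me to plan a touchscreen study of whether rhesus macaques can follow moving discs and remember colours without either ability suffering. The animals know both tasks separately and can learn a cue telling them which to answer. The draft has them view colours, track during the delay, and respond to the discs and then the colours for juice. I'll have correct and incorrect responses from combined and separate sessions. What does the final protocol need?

Data like these come from fitting one task inside the other's waiting period, so that tracking starts last and is answered first. In adult humans, that arrangement hurts memory but often leaves no tracking cost, even with calibrated tasks. People show both costs when the tasks start together, are probed together and require one answer. I don't know whether macaques behave likewise, so I'll compare the arrangements before committing.

1. I'll calibrate each task alone for each animal, aiming at 70% correct with a target number it can manage. Speed comes first, then colour count with discs moving at that speed. Each task gets 50 broadly spaced trials and 50 near threshold.
2. I'll build the simultaneous version as the first thing to try. Colours and ringed targets will appear together for about 1.2 seconds. The rings will then go, and the memory discs will turn white and stay still through several seconds of tracking. Objects will remain at least 2.5 degrees apart.
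3. When motion stops, both probes will appear. One ringed disc will be a target half the time, and the restored colours will include a new one half the time. Only then will a cue randomly select the question.
4. I'll also pilot the version with tracking inside the delay, matching target number, exposure and the single question.
5. Each version will have single-task blocks with identical displays. I'll aim for about 250 responses per task and load from each animal.
6. I'll fit logistic regressions with task, load and their interaction, per animal and overall. Each cost is logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)].

If neither version shows a tracking cost, I'll rule out ceiling performance and gather more trials before concluding independence. Any claim of shared storage from the simultaneous version would first need staggered cues. If both versions show a tracking cost I can use either, and if only one does, I'll write that one into the protocol.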